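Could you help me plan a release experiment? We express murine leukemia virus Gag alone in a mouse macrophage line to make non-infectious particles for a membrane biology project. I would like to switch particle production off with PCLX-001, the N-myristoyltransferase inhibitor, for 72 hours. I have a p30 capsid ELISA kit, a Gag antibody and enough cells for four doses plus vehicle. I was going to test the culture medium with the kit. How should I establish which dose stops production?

Base that decision on pelleted Gag. Your ELISA also counts soluble capsid antigen, and unmyristoylated Gag may leave cells without assembling. With HIV-1 Gag, supernatant antigen can rise severalfold while particles become undetectable. That evidence is narrow and may not extend to your protein, so measure both quantities.

First, find doses that reduce incorporation of a clickable myristate analog without lowering viability, because dying cells release Gag too. Clear the medium at 3,000 g for 10 minutes and save an aliquot for "total supernatant p30". Spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of each pellet, along with cell lysates.

Divide total, pelleted and cellular Gag by their matched vehicle values. Choose the lowest tolerated dose that removes the pellet band, even if the ELISA climbs. A higher total with a weaker pellet and steady cellular Gag suggests soluble release, which you can confirm by assaying above the cushion. Check an empty pellet by spiking treated medium with vehicle medium, which should restore the band.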